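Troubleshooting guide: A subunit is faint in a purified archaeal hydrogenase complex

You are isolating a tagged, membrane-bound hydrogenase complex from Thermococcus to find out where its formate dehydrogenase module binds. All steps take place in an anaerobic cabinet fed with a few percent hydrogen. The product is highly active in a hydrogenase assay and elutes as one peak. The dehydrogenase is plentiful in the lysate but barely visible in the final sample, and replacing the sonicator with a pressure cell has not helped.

Suspect the cabinet atmosphere. Conditions that protect metal centres do not necessarily keep subunits together. E. coli formate hydrogenlyase stays active under hydrogen but loses nearly all of its dehydrogenase, FdhF, whereas air leaves some attached. Hydrogen is a substrate and may weaken binding by reducing the complex. That mechanism is unproven, and the evidence covers one enzyme in one laboratory, so test your own complex as follows.

1. Grow one batch of cells in the usual way and divide it before lysis.
2. Purify one half in the cabinet and the other entirely in air. This is the comparison that matters. Match the lysis method, buffers, detergent, columns and timing so that atmosphere is the only difference.
3. Gel-filter both samples and run the fractions on SDS-PAGE. Count the dehydrogenase as bound only where it co-elutes with the core subunits. Check the membrane subunits too, since air may detach them.
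4. Confirm the identity of the band by mass spectrometry.
5. For each half, divide the intensity of the dehydrogenase band by that of the tagged subunit, using unsaturated bands. This ratio corrects for differences in recovery and loading.
6. Choose the atmosphere with the higher ratio for the binding study. Do not choose by peak shape or hydrogenase activity, because both can be excellent when the module is missing.
7. Measure the yield before scaling up, and allow for partial occupancy. Keep the chosen atmosphere through crosslinking or grid preparation.

If air retains more, expect to pay for it with lower activity and possible active-site damage. Describe the contacts as those of the air-exposed complex, and continue to use anaerobic material for catalysis. If neither half retains the module, look for another cause. You can also include a hydrogen-free anaerobic portion, but whether that preserves both binding and activity has not been established.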